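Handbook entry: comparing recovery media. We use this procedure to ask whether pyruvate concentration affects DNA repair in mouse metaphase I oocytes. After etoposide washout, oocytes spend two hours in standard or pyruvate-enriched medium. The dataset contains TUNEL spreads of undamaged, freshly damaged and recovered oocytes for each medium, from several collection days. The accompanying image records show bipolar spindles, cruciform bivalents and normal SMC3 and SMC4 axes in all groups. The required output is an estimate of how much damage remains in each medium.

TUNEL reports only the DNA ends that its labelling enzyme can reach, so comparisons depend on chromosomes having similar structure. That condition fails when damaged oocytes recover without microtubules, as in nocodazole. Their bivalents become disorganised, and the signal can sink while breaks persist, probably through restricted access. Here the records show intact spindles and normal bivalents in every group, including those that were damaged and then recovered. The ordinary analysis is therefore appropriate, and you can proceed without adding comet assays.

1. Confirm that samples from each day were stained together and imaged at the same settings without saturation. Technical differences in brightness would otherwise look like differences in damage.
2. Code the files and outline chromosomes in the DNA channel. This keeps both the treatment name and the TUNEL brightness from influencing what you select.
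3. Measure mean TUNEL intensity inside each outline and subtract nearby background. Keep one value per oocyte, because chromosomes from the same cell are not independent.
4. Average the oocytes in each condition for each day. Check that freshly damaged values clearly exceed undamaged ones, since a small difference makes the next calculation unstable.
5. Calculate the fraction remaining as (recovered − undamaged)/(freshly damaged − undamaged), separately for each medium and day. This removes baseline labelling and allows for variation in the initial damage.
6. Subtract the standard-medium fraction from the enriched-medium fraction within each day, and report the mean difference with a confidence interval. Collection days are the independent replicates, and pairing accounts for variation between them.
7. Interpret a reliably smaller fraction as more repair over the two hours. Describe the lesions as DNA breaks, because TUNEL is not specific to double-strand breaks, and mention the preserved chromosome structure so that readers can see why the comparison holds.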